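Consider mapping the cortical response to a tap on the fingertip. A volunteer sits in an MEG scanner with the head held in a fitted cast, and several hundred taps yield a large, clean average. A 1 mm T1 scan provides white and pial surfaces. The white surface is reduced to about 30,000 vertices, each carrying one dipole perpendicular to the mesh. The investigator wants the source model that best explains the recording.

The usual first refinement is to restore full-resolution normals or average them over patches. Expect no better fit: white-surface dipoles turn only about 10°, and MEG needs roughly 15° to register a change. Use link vectors, which turn them about 25°. Keep identical vertices in both surfaces when decimating, orient each source along (p − w)/‖p − w‖, from white vertex w to its pial partner p, and recompute the lead fields. Evidence is limited, so invert both ways and check that free energy rises by more than 3.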